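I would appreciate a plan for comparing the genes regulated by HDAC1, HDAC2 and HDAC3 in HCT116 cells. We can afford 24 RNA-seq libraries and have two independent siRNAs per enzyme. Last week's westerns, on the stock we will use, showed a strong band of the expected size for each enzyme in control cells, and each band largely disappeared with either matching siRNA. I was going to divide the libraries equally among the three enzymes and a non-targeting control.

A hastily produced target list can credit off-target changes to an enzyme the cells never made. That happens when a gene is nearly silent in the chosen line, as with NSD1 in HepG2, where the message is at most about 1% as abundant as TBP. Your blots already exclude this, since all three proteins are present in your own stock and respond to their siRNAs. Go ahead with equal arms.

Give each enzyme six libraries, made up of three biological replicates for each siRNA, and give the non-targeting control the remaining six. Transfect on three separate days, with every condition represented each day and the same total siRNA in every well. Harvest at the time point that worked last week, saving protein from parallel wells to confirm depletion in those batches.

Compare each siRNA with the control, including day in the model. Prioritise genes that move in the same direction with both reagents. HDAC1 and HDAC2 overlap in function, so expect single knockdowns to miss some shared targets.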